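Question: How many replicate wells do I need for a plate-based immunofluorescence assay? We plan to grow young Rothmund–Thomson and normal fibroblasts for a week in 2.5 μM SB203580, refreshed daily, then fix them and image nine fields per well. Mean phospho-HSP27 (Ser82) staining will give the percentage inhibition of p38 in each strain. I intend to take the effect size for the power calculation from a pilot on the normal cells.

Best answer: Your calculation assumes that a distant marker follows the drug's target equally well in both kinds of cell. When a marker has several possible inputs, it can follow the target in one background and ignore it in another. That produces a bias, which replication cannot shrink.

Your stain lies two steps from p38, beyond MK2. On blots of Rothmund–Thomson fibroblasts, phospho-HSP27 can hold its full strength despite p38 blockade, while dropping in normal cells. This is unexplained and rests on little evidence, but a microscope would be detecting the same phosphorylation. You could get a very precise estimate of no inhibition in well-inhibited cells.

Before settling on a well count, blot young, cycling vehicle and drug cultures of every strain on your week-long schedule. Probe total MK2, with good separation at 45–50 kDa, alongside phosphorylated and total HSP27. Inhibition is confirmed when the vehicle's MK2 doublet loses its upper, activated band under drug. Run imaging pilots only for strains whose phospho-HSP27 follows that change, and for the others put your replicates into MK2 blots.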